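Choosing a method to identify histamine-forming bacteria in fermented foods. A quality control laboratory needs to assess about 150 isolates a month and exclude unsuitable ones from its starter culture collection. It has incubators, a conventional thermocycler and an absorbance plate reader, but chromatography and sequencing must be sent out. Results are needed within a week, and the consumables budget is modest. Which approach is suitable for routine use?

I would use conventional PCR for the histidine decarboxylase gene hdcA, then check the isolates you intend to keep with an enzymatic histamine assay on the plate reader. PCR catches strains that might produce only under food conditions, while the assay catches producers that the primers miss. Both fit within a week from pure cultures.

Run about 40 isolates weekly, using published primers for the pyruvoyl-dependent decarboxylase of Gram-positive bacteria. Use 1 to 2 µL of lysate in 25 µL for 30 to 35 cycles, with a known producer, a nonproducer and a water blank. Include a 16S control for each lysate so that poor lysis cannot pass as a negative. Gram-negative isolates have a different enzyme and need separate primers.

Exclude the PCR positives and grow the remaining candidates in a suitable broth, such as MRS or M17, with 0.5 to 1% histidine for two to four days at their usual temperature. Preculturing with 0.1% histidine encourages expression. Test diluted supernatants with a histamine dehydrogenase kit, including uninoculated broth and a spiked sample, because media can interfere. Reject isolates that are reproducibly above your validated background cutoff.

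A faint PCR band may come from trace DNA, even after restreaking. If a valuable isolate gives one but makes no histamine, hold it for genome sequencing, since sequencing the band cannot show that the gene belongs to it.

Decarboxylase indicator medium is cheaper and is useful for preliminary sorting if money is very tight, but other alkaline products give false positives and strong acidification hides producers, so it shouldn't clear a starter. ELISA suits your reader but usually costs more. Outsourced HPLC is best for disputed results, or when you also need tyramine, putrescine and cadaverine measured.

Before adopting the scheme, compare 15 to 20 positive and negative isolates against HPLC. Consider adding a tyrosine decarboxylase PCR on the same lysates too, since tyramine production is common among lactic acid bacteria.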